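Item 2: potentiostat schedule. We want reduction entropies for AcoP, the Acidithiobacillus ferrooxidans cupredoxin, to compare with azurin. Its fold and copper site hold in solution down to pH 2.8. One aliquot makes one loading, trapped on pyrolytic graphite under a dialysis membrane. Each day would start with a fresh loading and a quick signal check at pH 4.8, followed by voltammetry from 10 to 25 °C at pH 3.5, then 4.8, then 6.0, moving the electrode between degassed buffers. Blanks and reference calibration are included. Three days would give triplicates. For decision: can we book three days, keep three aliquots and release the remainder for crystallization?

The AcoP molecules that give the signal sit on or very near graphite, where contact with the surface can change their stability. After the check at pH 4.8, they are moved to pH 3.5 and held there through equilibration, repeated oxidation and reduction, and an entire temperature series. Survival down to pH 2.8 in solution argues against simple acid unfolding, but does not establish that an adsorbed layer tolerates this treatment. Protonation of the protein and of graphite surface groups could cause desorption, reorientation or a lasting change around the copper.

The membrane prevents protein from escaping into the buffer, but cannot preserve its contact with the electrode. The same molecules then supply the data at pH 4.8 and 6.0, so every measurement comes during or after the harshest exposure. The initial check precedes any such damage. Blanks and reference calibration address background and reference shifts, while three identically ordered days could reproduce the same artefact with excellent precision.

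Little drift is needed to matter. Reduction entropy comes from the Faraday constant multiplied by the slope of potential against temperature, so a drift of 3 mV across 15 degrees contributes about 19 J/mol/K. That could distort the comparison with azurin even while the peaks remain convincing. Damage is only a risk, but if each pH needs its own loading, triplicates require nine aliquots, and the extra six would already have gone to crystallization.

The first day can settle this cheaply. Run pH 4.8, then 6.0, then 3.5, repeating the 10 °C point after each ramp and returning to the initial pH 4.8 condition after each of the other buffers. If potentials recover within about a millivolt, with similar peak shapes and areas, that day counts as the first replicate and the surplus can go. If they do not, use a fresh loading for each pH, extend the booking as needed, and report no entropy for a condition that still drifts.

Book the three days, but keep nine aliquots until that first result is in.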